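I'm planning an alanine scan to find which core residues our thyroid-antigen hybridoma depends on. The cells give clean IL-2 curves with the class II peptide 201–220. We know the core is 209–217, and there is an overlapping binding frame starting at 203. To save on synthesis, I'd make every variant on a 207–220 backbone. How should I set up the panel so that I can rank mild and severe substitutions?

Build the panel on 205–220 unless you have validated something shorter. Your backbone begins at P-2, and native residues at P-4 and P-3 can add severalfold potency beyond those familiar backbone contacts. On a weakened scaffold, moderate substitutions may fall below detection and look as damaging as severe ones. Padding with glycines may recover only some of the loss.

Starting at 205 already excludes the other frame's P1, so don't trim further on its account.

Before buying the variants, compare the parent with native-core peptides starting at 205, 206 and 207. Give them all the same C-terminus and end chemistry. A 205–220 control with its first two residues changed to glycine will help distinguish side-chain effects from length. This pilot matters because the P-4 recommendation has little evidence across epitopes or alleles.

Titrate side by side, fitting response = baseline + (maximum − baseline) × dose / (EC50 + dose). Choose a backbone that repeatedly retains the parent's EC50 and maximum, then report both values for each alanine variant relative to it.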